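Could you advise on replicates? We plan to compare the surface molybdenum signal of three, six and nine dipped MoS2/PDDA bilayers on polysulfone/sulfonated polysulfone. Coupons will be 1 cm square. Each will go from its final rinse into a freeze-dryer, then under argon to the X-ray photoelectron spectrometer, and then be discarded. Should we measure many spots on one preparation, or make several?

Most people would worry about oxidation in transit, but your argon transfer addresses that.

You do have a newly deposited, lightly held layer, and such layers can escape into a later bath. Enzymes weakly crosslinked on mineral particles, for instance, survive ordinary washes yet leach into a releasing solution. Likewise, never-dried MoS2 coatings can peel in storage water, and replicates would then measure variable losses.

That requires liquid around the finished film, however, and yours never meets any after its final rinse. The spectrometer sees the surface that your preparation produced.

Make several preparations, starting with three independent batches, and average a few spots per coupon. The 10 minutes at 60 °C that secures these coatings before immersion has no purpose here, so go straight to the freeze-dryer as planned.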